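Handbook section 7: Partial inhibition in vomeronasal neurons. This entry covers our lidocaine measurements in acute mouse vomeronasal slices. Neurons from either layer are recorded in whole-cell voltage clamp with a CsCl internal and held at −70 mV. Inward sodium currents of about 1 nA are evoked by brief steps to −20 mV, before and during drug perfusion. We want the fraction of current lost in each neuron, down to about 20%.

Stimulus choice becomes a problem when a sensory current is evoked with dilute urine, because a response of a few picoamperes leaves partial block buried in noise. That is when screening for neurons with large responses to 10 nM estradiol disulfate (E1050) pays off. Here, voltage steps already evoke about 1 nA, so 20% block is about 200 pA. Use the standard procedure.

1. Patch any healthy neuron, because sodium currents do not depend on finding a matching ligand.
2. Compensate and monitor series resistance, because large, fast currents are sensitive to voltage errors.
3. Repeat the step in vehicle with leak subtraction until the peak is stable, so that drift is not mistaken for inhibition.
4. Apply lidocaine until the effect levels off. Keep the holding potential and step frequency fixed, because its block depends on both.
5. Calculate 1 − I(drug)/I(control) from mean peaks within each cell, because starting amplitudes differ.
6. Wash out the drug and confirm recovery, which helps separate block from rundown.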